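Read hastily, a good fluorescence ratio says that algae stored for months are still photosynthesising. In fact, it describes only the potential efficiency of whatever machinery still fluoresces. Electron transport, measured under a series of light intensities, may be undetectable. Repeating the ratio gives consistent numbers and the same mistake.

The general difficulty is that one part of a system can keep signalling while the whole fails to deliver.

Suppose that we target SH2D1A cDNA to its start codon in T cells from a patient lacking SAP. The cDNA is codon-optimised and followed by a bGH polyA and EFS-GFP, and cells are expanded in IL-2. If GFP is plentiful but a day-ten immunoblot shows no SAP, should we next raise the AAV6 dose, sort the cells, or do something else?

Both named options aim to improve an indicator. When an indicator bypasses a necessary step, improving it adds confidence without necessarily adding function. GFP corresponds to the algal ratio, and SAP production to electron transport. Because GFP brings its own promoter, it overstates correction, and more vector or sorting could waste scarce cells. Unlike the algal measurement, though, this reporter may itself cause the failure.

At SH2D1A, a donor with a downstream promoter-reporter cassette can yield essentially no SAP even with half the cells green and a polyA in between. Suppression of the native promoter is a plausible but untested explanation. Check integration by ddPCR, with one primer outside the homology arm. If correct insertion is common, redesign: remove the cDNA's stop codon, the intervening polyA and EFS, and continue with P2A, GFP, WPRE and polyA. This arrangement yields normal SAP per cell. Verify by staining that the two positive fractions match.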